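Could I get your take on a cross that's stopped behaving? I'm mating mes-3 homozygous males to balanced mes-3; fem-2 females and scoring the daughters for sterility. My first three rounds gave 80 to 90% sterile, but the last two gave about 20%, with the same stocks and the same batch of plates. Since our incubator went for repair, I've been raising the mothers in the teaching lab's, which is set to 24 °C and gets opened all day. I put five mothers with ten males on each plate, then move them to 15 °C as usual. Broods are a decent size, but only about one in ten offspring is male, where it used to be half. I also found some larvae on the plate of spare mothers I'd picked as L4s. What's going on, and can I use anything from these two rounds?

Your mothers are almost certainly making their own sperm. Temperature-sensitive fem-2 feminizes at a steady 24 °C, but a frequently opened incubator dips below that and lets it leak. The larvae on your spare plate point to selfing, and 10% males means only about a fifth of the brood is cross progeny. Homozygous mes-3 self progeny are maternally rescued and fertile, so they dilute your sterile class by roughly the amount you're seeing.

To confirm it, single 20 L4s raised in the teaching incubator and 20 raised at a verified 24 °C, then keep them without males for three days under your usual conditions. True females stack up oocytes and produce no larvae. Check the spare plate's offspring too, since lots of males would mean a stray male got in.

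For the next round, borrow a quiet incubator and put a temperature logger beside the plates. Shift the mothers' parents to 24 °C as L4s, so the mothers develop entirely at that temperature. Pick the mothers as L4s, hold them overnight at 24 °C, and use only those with no embryos in the uterus. Mate at 15 °C as before. If you're stuck with the teaching incubator, use a prewarmed insulated box, and ask to raise it to 25 °C if the plates still run cool.

I'd also use one mother with three or four males per plate and score only broods that are about half male, so one leaky mother can't spoil a pool. If unmated controls still give larvae at a true 25 °C, thaw a fresh stock. Don't switch to fog-2 to stop the leak without testing it alongside this cross, because the sterility appears to need mothers that are both mes-3/+ and fem-2(ts).

Leave both rounds out of your sterility estimate, because correcting from the sex ratio is too rough to report. The exception is any daughter you can prove is cross progeny by a paternal marker. Record the rounds as excluded for failed feminization, and keep the first three, whose 50% males show that those crosses worked.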